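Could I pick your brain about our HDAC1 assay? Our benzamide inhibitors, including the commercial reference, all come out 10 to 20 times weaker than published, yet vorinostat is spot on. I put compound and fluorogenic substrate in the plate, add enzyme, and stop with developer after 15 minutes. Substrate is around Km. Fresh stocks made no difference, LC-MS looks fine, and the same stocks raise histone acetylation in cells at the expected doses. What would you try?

I'd preincubate the enzyme with the compounds before adding substrate. Benzamides of the entinostat type bind HDAC1 slowly, sometimes taking hours to equilibrate, so a 15 minute reaction started with enzyme underestimates their potency. Vorinostat equilibrates quickly, and your cells get a long exposure, which explains why both look right.

1. Run dilution series of the reference benzamide and vorinostat with 0, 30, 60 and 180 minutes of preincubation at room temperature, staggered to finish together.
2. Start with a small volume of substrate, still at Km, and develop after 15 minutes as usual.
3. Normalise to DMSO controls preincubated for the same time, since HDAC1 can lose activity on standing. About 0.1 mg/mL BSA and a plate seal help.

The benzamide IC50 should fall while vorinostat barely moves. Adopt the shortest time at which it levels off, checking your most potent analogue too, as it may be slower.

If the shift is incomplete, extend the incubation and try halving the enzyme, because an IC50 cannot fall below about half the active enzyme concentration. If nothing shifts, compare your construct and substrate with the paper's, since HDAC1's binding partners can alter benzamide sensitivity.

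Report the preincubation time with every IC50, and match the published timing when comparing numbers.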